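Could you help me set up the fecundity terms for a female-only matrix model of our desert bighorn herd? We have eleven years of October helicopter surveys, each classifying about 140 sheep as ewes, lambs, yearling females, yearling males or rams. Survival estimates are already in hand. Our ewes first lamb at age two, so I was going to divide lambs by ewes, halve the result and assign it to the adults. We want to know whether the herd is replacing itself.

Put every yearling in the denominator: each year, R = lambs / (ewes + all yearlings). Despite your separate columns, observers often call an unknown, changing share of yearlings of both sexes ewes, so your plan risks understating recruitment. The pooled total is immune to those mistakes.

Then undo the dilution by calculating female lambs as 0.5 × R × (A + 2Y), where A and Y are modeled adult and yearling females in the same October as those lambs. Although yearling females do not breed, they count twice, once for themselves and once for the omitted males, assuming you encounter both equally.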